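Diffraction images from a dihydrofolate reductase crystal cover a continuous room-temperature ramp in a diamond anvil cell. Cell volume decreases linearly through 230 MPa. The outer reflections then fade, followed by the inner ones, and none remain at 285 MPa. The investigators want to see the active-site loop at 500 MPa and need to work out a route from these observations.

Bragg intensity follows the average structure factor. If a fraction f of cells switches randomly from conformer A to B, then I ∝ |(1 − f)F_A + fF_B|². Their differences become diffuse scattering, and mismatched contacts erode order further. Sharp spots therefore require concerted switching. If that is slow and the damage persists, time must be supplied before disorder begins, rather than at the target.

Accordingly, hold a fresh crystal near ⅔ × 285 = 190 MPa for 12–16 hours, then ascend. The mechanism is proposed and the fraction is a guess, so check that reflections survive beyond 285 MPa.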